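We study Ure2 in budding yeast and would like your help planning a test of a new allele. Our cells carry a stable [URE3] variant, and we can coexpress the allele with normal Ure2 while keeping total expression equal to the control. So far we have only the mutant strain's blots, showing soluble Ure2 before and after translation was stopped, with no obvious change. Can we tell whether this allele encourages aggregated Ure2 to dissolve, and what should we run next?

You first need to know what the control does. Stopping synthesis leaves aggregates free to capture monomer. In weak Sup35 variants this depletes the soluble pool, and if your variant behaves similarly, an unchanged band could reflect increased release.

That expectation rests on one Sup35 mutant and a kinetic model, so check it for Ure2. Run a wild-type time course around 100 minutes, verify that your soluble signal is monomer, and confirm on semi-denaturing agarose gels that polymers are larger when Hsp104 is inhibited.

Then sample at least five log-phase cultures of each strain and divide them between cycloheximide and cycloheximide with 3 mM guanidine hydrochloride. Express each later soluble measurement as a fraction of its starting value.

Judge the mutant against the wild-type fraction, since it need not pass 1. Require both a significantly higher value in the mutant and a significant reduction with guanidine that restores the decline. Without that reversal, the protein might simply be unable to join aggregates. Guanidine-treated wild type reveals the drug's general effect. Meeting both conditions supports enhanced resolubilization, although only indirectly.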